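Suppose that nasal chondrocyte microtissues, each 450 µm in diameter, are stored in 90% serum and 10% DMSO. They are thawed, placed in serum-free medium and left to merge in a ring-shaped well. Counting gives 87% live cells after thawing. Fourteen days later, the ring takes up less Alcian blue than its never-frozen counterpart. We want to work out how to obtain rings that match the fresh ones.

Calling 87% harmless wrongly assumes scattered deaths. Sudden protein removal can kill the surface, presumably through oncotic shock. With uniform cell density, a dead 10 µm shell leaves (1 − 10/225)³ ≈ 87% alive. Fusion joins surfaces, so shells become persistent glycosaminoglycan-poor seams.

Protein must therefore stay high while DMSO leaves, then fall gradually. Wash each 1 mL vial in 10 mL of warm, DMSO-free 90% serum, soak five minutes each in 50% and 10%, and wash into serum-free medium. Evidence is limited, so compare both treatments by confocal live/dead imaging and later staining.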